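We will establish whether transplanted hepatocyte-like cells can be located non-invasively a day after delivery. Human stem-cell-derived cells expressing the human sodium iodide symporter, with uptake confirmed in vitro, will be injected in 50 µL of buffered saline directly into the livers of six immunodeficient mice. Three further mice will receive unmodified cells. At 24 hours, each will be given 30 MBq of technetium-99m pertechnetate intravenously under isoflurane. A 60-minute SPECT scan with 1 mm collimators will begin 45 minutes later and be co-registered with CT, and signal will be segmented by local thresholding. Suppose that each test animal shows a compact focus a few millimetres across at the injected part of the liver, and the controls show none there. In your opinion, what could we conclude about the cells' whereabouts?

Let's put rough sizes on the board. A 50 µL deposit is equivalent to a sphere about 4.6 mm across, which matches the focus and exceeds our resolution of roughly 1 mm. The dose contains picomoles of technetium, giving nanomolar concentrations against micromolar transporter affinity, so nothing saturates. Uptake takes tens of minutes, and the six-hour half-life leaves about 80% of the activity at the scan's end.

Our main competitor is the stomach, which expresses the symporter and might hold a few MBq, against perhaps tens to hundreds of kBq in a graft. That could hide cells within a millimetre or two of its wall. To mimic our result, however, it would have to produce a separate focus at the injection site on CT in all six test mice and no controls. Liver itself has little uptake, and the thyroid and salivary glands are far away. Could tracer pool in the needle injury? Our controls had the same injury and show nothing.

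We can therefore conclude that living, symporter-expressing cells are at the injected part of the liver at 24 hours and can be located non-invasively, since concentrating tracer requires an intact sodium gradient. We cannot tell what fraction survived, or exclude thinly scattered cells elsewhere.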